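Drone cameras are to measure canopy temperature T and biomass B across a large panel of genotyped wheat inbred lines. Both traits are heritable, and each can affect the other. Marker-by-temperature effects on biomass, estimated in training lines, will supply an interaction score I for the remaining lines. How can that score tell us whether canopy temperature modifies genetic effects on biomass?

Suppose biomass is the true modifier, so that T = a + g×B + noise, with a and g genetic values. The score I then picks up g, and I×T contains roughly g²×B. This covaries with B, so a sizeable reverse interaction produces false positives.

Temperature's additive score P, trained alongside I, omits g×B. Hence fit:

B ~ additive biomass score + T + I + I×P + covariates

Rescan and refit with the traits exchanged, correcting for two tests. A wheat panel could be short of power, so simulate null and one-way cases on its genotypes. Propose a direction only with about 5% false positives and useful power each way.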